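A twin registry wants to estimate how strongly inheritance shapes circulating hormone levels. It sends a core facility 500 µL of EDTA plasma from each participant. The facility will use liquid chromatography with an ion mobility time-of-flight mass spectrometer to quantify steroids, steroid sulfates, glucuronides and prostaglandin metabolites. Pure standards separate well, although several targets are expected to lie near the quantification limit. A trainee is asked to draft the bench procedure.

Digesting the plasma with proteinase K before removing its protein is the most important step.

**Question 1. Why should the trainee digest rather than acidify?**

Protein has to be precipitated, since solid-phase extraction alone may leave enough to foul the column. Analytes still attached to it can be thrown away with the pellet, which no detector can remedy. Phosphoric acid seems a natural way to detach them, but it can decrease recovery. Brief digestion increases recovery, most likely by releasing molecules that would have been trapped.

**Question 2. What should the written procedure say?**

Mix the 500 µL sample with internal standards at 4 °C for 5 minutes. Pipette in 10 µL of proteinase K at 20 mg/mL and 10 µL of CaCl2 at 0.25 M, with no acid. Incubate for 15 minutes at 37 °C with strong shaking.

Introduce 250 µL of 0.1 M ZnSO4 and 500 µL of cold methanol. Working at 4 °C, shake for 10 minutes and centrifuge for another 10 at about 3,200 × g. Transfer 750 µL of supernatant into 450 µL of water to reach roughly 25% methanol. Load this on 20 mg of conditioned HLB. Wash with 1 mL of water, then 1 mL of 5% acetonitrile, and elute with 1 mL of acetonitrile.

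**Question 3. How can the facility tell that it works?**

Independent confirmation is scarce, and other acids may behave differently, so local checks matter. Prepare aliquots with and without enzyme at three spike levels. Using raw areas, calculate percent recovery as 100 × A/(B × f). Here A and B come from equal spikes added before and after preparation, and f is the fraction transferred, about 0.59. Also compare endogenous yields, vary the incubation to find their plateau, and run an enzyme blank and reference plasma. Report the results as total concentrations, not free ones.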